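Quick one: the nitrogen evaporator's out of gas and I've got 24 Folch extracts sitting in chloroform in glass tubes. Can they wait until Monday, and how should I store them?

Yes, they'll be fine until Monday for routine analysis of cholesterol, esters and the major lipid classes. Leave them in solvent, where they keep better than as dry films.

1. If the aqueous phase is still there, transfer the lower phase to clean glass, ideally vials with little headspace.
2. Close with PTFE-lined screw caps. Avoid Parafilm, rubber and plastic stoppers, which chloroform attacks.
3. Store upright and dark at -20°C in a freezer approved for solvents. Label in pencil and mark the levels so you can spot evaporation.
4. On Monday, let them reach room temperature before opening to keep condensation out, then vortex and dry as usual.

If polyunsaturated lipids matter, add BHT to about 0.01% to every tube, including a blank. For oxysterols or other oxidation products, use BHT and -80°C, and flush with borrowed argon or nitrogen today if you can.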